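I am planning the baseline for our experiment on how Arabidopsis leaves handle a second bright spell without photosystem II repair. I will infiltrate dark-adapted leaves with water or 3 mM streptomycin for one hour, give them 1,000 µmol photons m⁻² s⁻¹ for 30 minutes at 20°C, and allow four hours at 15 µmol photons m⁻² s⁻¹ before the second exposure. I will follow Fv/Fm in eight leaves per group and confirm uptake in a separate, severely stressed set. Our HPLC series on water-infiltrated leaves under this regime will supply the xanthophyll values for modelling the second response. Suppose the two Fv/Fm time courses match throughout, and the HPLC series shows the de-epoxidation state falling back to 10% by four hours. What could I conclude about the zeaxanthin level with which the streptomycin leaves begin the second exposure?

Poor uptake would be the simplest reason for matching curves, but your severely stressed set addresses that, provided streptomycin impairs recovery there. Infiltration itself is shared by both groups, and eight leaves each should reveal a substantial difference in Fv/Fm. I would therefore take the match as real. It would suggest that this exposure causes little damage whose recovery requires new chloroplast protein.

How tightly does that constrain zeaxanthin? Fv/Fm reflects both damaged reaction centres and quenching that persists in darkness. Zeaxanthin can contribute to that quenching, but much of its effect requires an acidified thylakoid lumen. Once the proton gradient relaxes, a leaf can retain considerable zeaxanthin and still show a nearly recovered Fv/Fm. The two may recover together in your water controls without one being a measure of the other.

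The 10% figure depends on zeaxanthin epoxidase working through those four dim hours, and you will have observed that only without the drug. The enzyme is encoded in the nucleus, so blocking chloroplast ribosomes should not directly stop its synthesis. That is some reassurance. However, streptomycin is a polycation, and at 3 mM it could affect membranes and enzymes as well as ribosomes. Your evidence that it blocks repair says nothing about whether it spares epoxidation.

If epoxidation were slowed, the treated leaves would enter the second exposure with extra zeaxanthin. They could then develop quenching faster and be better protected, while your model assumed that both groups started alike. You would attribute the faster quenching to the absence of repair, and might underestimate how much repair matters. I cannot say that this will happen, but your fluorescence curves could match either way.

You could conclude that the groups recover similar maximum photosystem II efficiency, while the zeaxanthin level in the streptomycin leaves remains unknown. Since the HPLC method is already running, add streptomycin leaves at the four-hour point, alongside water controls from the same batch, and give the model each group's own measured starting value.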